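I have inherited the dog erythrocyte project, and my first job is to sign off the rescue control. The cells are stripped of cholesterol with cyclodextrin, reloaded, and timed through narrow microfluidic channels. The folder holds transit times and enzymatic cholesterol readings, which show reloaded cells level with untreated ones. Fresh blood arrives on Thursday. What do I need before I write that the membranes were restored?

Ordinarily I would trust the cholesterol readings, but content can recover while cholesterol-rich rim domains stay absent and cells still deform poorly. I need to see living cells.

I will label all three groups with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, spread them identically, and count rim and central domains by confocal microscopy. I will sign only if number and rim proportion also fall within the untreated replicates' range. The evidence is slim and may not extend to dogs, so I must first confirm that untreated cells have rim domains.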